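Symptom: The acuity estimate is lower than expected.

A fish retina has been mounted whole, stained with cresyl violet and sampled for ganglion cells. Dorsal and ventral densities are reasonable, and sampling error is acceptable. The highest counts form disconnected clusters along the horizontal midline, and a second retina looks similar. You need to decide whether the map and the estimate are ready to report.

Likely cause: Vitreous may still coat the midline, where it can be most stubborn. Cells beneath it stain weakly and go uncounted, so a continuous streak can appear as clusters at a third to half of its true peak. Acuity scales with the square root of density, so it falls by roughly 30–40%.

Misleading checks: Peripheral counts come from outside the affected strip. A second retina can share the same fault, and extra sampling sites will miss the same unstained cells.

Action: At fixed microscope settings, move between the periphery and the midline. Strongly stained cells with wide spacing indicate real low density, whereas faint fields provide no usable count. If faint fields overlap the likely streak or peak, start again with a spare retina. Remove its vitreous completely without scraping, reinspect the centre and midline, and verify even staining before counting. Do not quote the old acuity as an upper limit.

Limits: Vitreous is known to weaken staining, but the size of the resulting error is uncertain. Accept clusters that reappear in clean, evenly stained retinas.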